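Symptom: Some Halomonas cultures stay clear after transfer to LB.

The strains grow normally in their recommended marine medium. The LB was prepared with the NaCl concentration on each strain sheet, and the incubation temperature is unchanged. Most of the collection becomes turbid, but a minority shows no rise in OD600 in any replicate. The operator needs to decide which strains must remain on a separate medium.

Labelling these strains as dependent on marine medium would overcount the special cases. A listed NaCl concentration applies to the medium it was listed with, and the same strain often needs more in LB. Where the sheet says 2–5%, expect extra NaCl alone to fix about three failures in four.

Remedy: Change the salt before adjusting magnesium, pH or nutrients. Prepare LB with 10 g tryptone, 5 g yeast extract and 80 g NaCl per litre, including salt already in any premix. Use a 20 g/L version as the fallback. Preculture directly in these media at 28 °C or 37 °C, whichever is closer to the recommended temperature, and inoculate the original medium to check viability. Give frozen stocks 14 days.

If growth appears: Subculture in the same formulation to confirm it, then log both medium and salt level.

If matched, 2% and 8% NaCl all fail: Retain the original medium. Intermediate salt levels or magnesium might work, but evidence is lacking, so test them directly. Attribute failure to a missing component only when adding it restores growth.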